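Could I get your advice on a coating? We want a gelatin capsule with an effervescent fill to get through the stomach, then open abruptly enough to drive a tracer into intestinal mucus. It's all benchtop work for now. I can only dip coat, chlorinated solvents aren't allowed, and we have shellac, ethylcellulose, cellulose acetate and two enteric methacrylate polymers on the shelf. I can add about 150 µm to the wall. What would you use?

I'd use ethylcellulose to hold pressure, leaving a small window covered only by enteric methacrylate. An enteric coat alone tends to soften and leak gradually.

- Seal the seam, mask a 2 mm window, and dip in roughly 10% ethylcellulose in ethanol, with triethyl citrate at 20% of polymer weight. Build about 80 µm, drying between dips.
- Unmask and overcoat with about 60 µm of plasticised methacrylate, dipping briefly to spare the undercoat. Choose whichever grade dissolves nearest pH 6. Cover the window fully to protect it while pressure builds, since wet gelatin appears to weaken with time.
- Test for two hours in 0.1 M HCl, then in pH 6.8 buffer, both at 37 °C.

If opening is late and weak, try undried citric acid monohydrate, whose water speeds gas generation. If the window dribbles, use it as the water inlet and add a separate, thin ethylcellulose burst spot beside the tracer. If the body splits, try cellulose acetate in acetone.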